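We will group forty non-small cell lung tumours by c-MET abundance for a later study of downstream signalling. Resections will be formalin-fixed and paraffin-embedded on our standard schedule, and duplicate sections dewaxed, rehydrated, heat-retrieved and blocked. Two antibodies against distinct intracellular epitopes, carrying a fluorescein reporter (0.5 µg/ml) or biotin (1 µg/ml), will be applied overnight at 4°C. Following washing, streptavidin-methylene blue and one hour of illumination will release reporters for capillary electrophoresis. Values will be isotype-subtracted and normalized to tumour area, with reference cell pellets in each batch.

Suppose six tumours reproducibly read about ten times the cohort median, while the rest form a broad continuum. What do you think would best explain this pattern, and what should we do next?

If these groups later proved wrong, I would look first at fixation, because reference pellets cannot report what happened inside each resection. Delayed fixation or uneven retrieval could change epitope accessibility, and needing two epitopes compounds that. On a standard schedule, I would roughly expect differences up to twofold or threefold, enough to shuffle neighbours in the continuum. To create six tenfold outliers, though, most of the cohort would have to lose about ninety percent of its signal while those six escaped. That seems unlikely.

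I also wonder about cellularity, since equal tumour areas can hold different numbers of cancer cells. Again, that could blur the middle ranks but would hardly give tenfold differences above the median.

My best explanation is therefore real c-MET overexpression in a subset. MET amplification or exon 14 skipping may underlie some cases, although overexpression often occurs without either. I would carry the six forward as the high group and treat the rest as a continuous variable. Next I would confirm tumour-cell staining by immunohistochemistry on adjacent sections, test MET copy number and exon 14 status, and measure phosphorylated c-MET in the signalling study, since abundance alone does not establish activation.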